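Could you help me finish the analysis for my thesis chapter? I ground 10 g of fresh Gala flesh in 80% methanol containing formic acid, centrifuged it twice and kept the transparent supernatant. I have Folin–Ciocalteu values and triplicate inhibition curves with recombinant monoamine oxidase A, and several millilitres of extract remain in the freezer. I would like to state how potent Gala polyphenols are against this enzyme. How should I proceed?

Your supernatant went straight from the centrifuge into the assay, with nothing to show that it was protein-free. Apple's unusually stable thaumatin-like protein can stay dissolved in that solvent, probably helped by water from the tissue. Once isolated, the protein fraction inhibits your enzyme, so your curves may combine two sources of activity.

Start with a reducing 15% SDS gel, loading the equivalent of 20–35 mg of flesh beside a sample-buffer lane. Look for a strong Coomassie band at about 33 kDa. Evidence across cultivars is lacking, and naming your band would take mass spectrometry.

If you see it, load 1 mL onto a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Save the protein near 0.6 column volumes, and collect past 1.3 volumes for the lagging polyphenols.

Repeat the gel and Folin assay on the phenolic pools, then test every fraction alongside the crude extract and matched blanks. Your chapter should give protein potency in protein units and polyphenol potency in gallic acid equivalents.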